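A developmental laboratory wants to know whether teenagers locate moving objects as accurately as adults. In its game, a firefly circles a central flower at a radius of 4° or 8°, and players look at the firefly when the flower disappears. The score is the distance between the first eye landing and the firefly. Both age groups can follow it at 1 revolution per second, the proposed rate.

Why is that rate unsuitable? Saccades undershoot revolving targets long before attention loses them, so scores would mix localisation with a probably motor shortfall.

What should determine the speed? Choose an acceptable gain g, or amplitude divided by radius, and cap linear speed at −100 ln[(g − 0.39)/0.56]. For 0.85, that is about 20°/s.

Which rates follow? Dividing by 2π times the radius gives 0.8 revolutions per second at 4° and 0.4 at 8°. This scaling is approximate, so pilot both ages at both radii, retaining short saccades.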